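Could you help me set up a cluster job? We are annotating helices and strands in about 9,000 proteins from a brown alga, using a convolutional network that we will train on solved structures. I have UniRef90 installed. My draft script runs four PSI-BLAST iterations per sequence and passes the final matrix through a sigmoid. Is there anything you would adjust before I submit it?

As drafted, your job could mislabel roughly two extra residues per hundred, probably because late iterations admit distant relatives that differ in local structure. Stop at two iterations and retain both matrices, using `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`. For training and algal sequences alike, combine the two raw log-odds blocks into 40 columns and append the one-hot sequence. Dropping the sigmoid is only a minor refinement. Experience elsewhere is mixed, so first compare this with your draft on labeled validation chains, across several seeds.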